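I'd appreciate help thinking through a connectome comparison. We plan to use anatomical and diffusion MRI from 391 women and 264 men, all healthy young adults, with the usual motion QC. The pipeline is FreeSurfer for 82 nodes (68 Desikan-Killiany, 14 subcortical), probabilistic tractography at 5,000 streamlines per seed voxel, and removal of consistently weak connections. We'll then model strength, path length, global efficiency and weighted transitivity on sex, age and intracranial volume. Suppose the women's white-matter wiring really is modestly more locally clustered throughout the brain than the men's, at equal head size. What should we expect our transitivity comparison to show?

My first question is whether 82 nodes can capture this difference. Transitivity depends on node number and boundaries, and wiring within a parcel is invisible. However, both sexes get the same anatomically fitted atlas, so its effect on absolute values is largely shared. To hide or reverse the difference, the extra clustering would have to lie almost entirely within parcels, or boundary errors would have to differ systematically by sex. With a brain-wide difference in white-matter wiring, I find both unlikely. Another atlas would probably change the magnitude while preserving the direction.

I also wonder about size, because larger brains supply more seed voxels and longer tracts, and weighted transitivity responds to the scale of the weights. That could distort a raw comparison, but the model includes intracranial volume, which matches the question about equal head size. Residual scaling should be smaller, and repeating the analysis with normalised weights would check it.

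The adjustment does cost some precision. With 391 women and 264 men, I get a standard error of about 0.08 standard deviations, rising to roughly 0.10 because sex and head size are correlated. That gives about 80% power for a difference of 0.3 residual standard deviations.

I would expect higher weighted transitivity in women after adjustment for age and intracranial volume, with a small to moderate effect and heavily overlapping distributions. It should probably reach significance if the difference is around 0.3 standard deviations or more, and the planned pipeline is suitable for finding it.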